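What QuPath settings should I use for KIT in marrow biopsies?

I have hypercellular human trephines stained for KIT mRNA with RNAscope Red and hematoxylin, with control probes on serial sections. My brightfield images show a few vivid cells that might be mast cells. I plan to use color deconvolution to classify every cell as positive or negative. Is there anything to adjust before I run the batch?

Collect another set of images first. In packed marrow, hematoxylin can bury the few dots in a weakly expressing cell, and deconvolution cannot reliably recover contrast that the camera barely recorded. Your classifier would probably find the vivid cells and undercount the rest.

RNAscope Red precipitate glows under a TRITC/Cy3 filter, so photograph the same regions that way, with an exposure suited to dim dots. No cell should receive a negative label until you have done this.

Register the images, keep brightfield for outlining cells, and run spot detection on the fluorescence. Tune intensity, size and spot-count cutoffs on your negative probe, acquired identically, until almost none of its cells pass. Check suspicious spots in green to catch autofluorescence. Your positive probe must also confirm RNA preservation, particularly after decalcification.

The evidence here is qualitative and from mice, so measure the loss in your biopsies: divide cells found only by fluorescence by all fluorescence-positive cells. You will also need a marker such as tryptase to confirm that the vivid ones are mast cells.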